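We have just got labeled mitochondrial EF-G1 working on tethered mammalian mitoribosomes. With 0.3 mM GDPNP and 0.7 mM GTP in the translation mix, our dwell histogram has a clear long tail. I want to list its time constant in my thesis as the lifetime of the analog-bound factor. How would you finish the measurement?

First test whether that number depends on your mixture. Bacterial EF-G appears to escape by exchanging GDPNP for GTP while bound, so analog-rich mixtures prolong its stalls severalfold. Your factor needs its own test.

Keep total nucleotide at 1 mM and use 0, 0.1, 0.3 and 0.75 mM GDPNP. Fit two exponentials independently to each dataset, correcting for bleaching. If only the slow fraction grows, an intrinsic lifetime is reasonable. If the slow lifetime grows too, with uninterrupted fluorescence, exchange is supported, and your thesis should pair each value with its ratio.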